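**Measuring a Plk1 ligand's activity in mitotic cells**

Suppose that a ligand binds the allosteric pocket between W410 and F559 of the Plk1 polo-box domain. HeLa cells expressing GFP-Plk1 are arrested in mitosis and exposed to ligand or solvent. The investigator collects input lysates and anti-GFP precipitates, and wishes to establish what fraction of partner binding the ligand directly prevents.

The customary readout is a Cdk1-primed partner such as BubR1, but this can overstate inhibition. Blocking Plk1 probably weakens positive feedback to Cdk1, eroding docking sites even with nocodazole and okadaic acid present. If that halves recovery, a true 50% block appears as 75%.

Instead, resolve and quantify the slow-migrating, phosphorylated form of PBIP1/CENP-U, a partner primed by Plk1. Subtract background and divide by precipitated bait to obtain R. With F = R(ligand)/R(solvent), apparent inhibition equals 1 − F.

Run a resistant bait in parallel. F559D suits this pocket, provided that resistance and phosphopeptide binding are confirmed in vitro. Its F should remain near 1, and a decrease reveals indirect or off-target loss. The expression 1 − F(wild type)/F(resistant) estimates direct inhibition, but is untested and assumes equal, multiplicative indirect effects.

Because resistant Plk1 can maintain self-priming, also measure both PBIP1 forms in the wild-type input, and lower the dose if the phosphorylated form declines.

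The evidence is sparse and not uniform across laboratories. Test its relevance by following BubR1 on the resistant bait.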